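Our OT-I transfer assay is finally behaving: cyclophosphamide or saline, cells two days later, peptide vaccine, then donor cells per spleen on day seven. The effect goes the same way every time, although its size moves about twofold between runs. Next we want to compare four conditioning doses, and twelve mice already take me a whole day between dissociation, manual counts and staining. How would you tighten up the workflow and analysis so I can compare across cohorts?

I'd run every dose in every cohort and compare within runs, since a twofold shift in effect size is ordinary for transfers. Twelve mice gives you two per dose plus four saline controls, and three or four cohorts gives six to eight per dose. Randomize within cages, and keep donor cell number, peptide batch and timing fixed, with cyclophosphamide made fresh.

The biggest time saving is replacing manual counts with beads. Mash each spleen into a fixed volume, say 5 ml, and move 100 µl to a 96-well plate. Lyse and stain there with a multichannel and one master mix containing Fc block, viability dye, CD8, Vα2 and your congenic marker. Add well-mixed beads just before acquisition. Donor cells per spleen is then donor events divided by bead events, times beads added, times 50. Keep washes identical, and check against manual counts once before starting. If the day is still too long, fix and acquire next morning.

Analyse log counts with dose and cohort as factors, and report fold change over saline with confidence intervals. Plot each cohort's curve, and if they differ noticeably, allow the dose effect to vary by cohort. Record host CD8 numbers too, because lymphodepletion can raise donor percentages without any extra expansion.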